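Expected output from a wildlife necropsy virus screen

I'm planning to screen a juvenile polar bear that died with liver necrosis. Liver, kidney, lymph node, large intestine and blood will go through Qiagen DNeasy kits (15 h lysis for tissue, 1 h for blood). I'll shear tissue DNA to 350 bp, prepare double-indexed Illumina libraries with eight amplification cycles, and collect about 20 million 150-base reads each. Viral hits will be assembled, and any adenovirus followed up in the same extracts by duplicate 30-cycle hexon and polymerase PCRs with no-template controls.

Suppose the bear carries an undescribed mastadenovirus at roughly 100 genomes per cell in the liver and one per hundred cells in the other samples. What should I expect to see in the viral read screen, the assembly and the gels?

Read yield follows from the viral share of the DNA. Taking roughly 35 kb for the virus and 5 Gb for a diploid bear cell, 100 genomes per cell represents 0.07%, or about 14,000 of 20 million reads. The other samples contain 10,000-fold less.

Reagent contamination could supply stray viral reads, but mimicking the liver would require millions of adenovirus genomes per 100 ng of DNA. Trace contaminants are far below that, would appear across samples, and are unlikely to be a novel mastadenovirus.

Carryover from the liver matters more for weak positives, since one part in 10,000 would equal their true load. Unique dual indexes suppress read misassignment, but no-template controls cannot reveal transfer during necropsy or extraction. Separate instruments and extraction blanks would strengthen claims about other organs, without affecting the liver finding.

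The liver should therefore yield roughly 14,000 viral reads, although the initial screen may recognize only some because the virus is divergent. Translated searches and mapping back to contigs will recover more. Coverage near 60-fold should give a nearly complete genome in one or a few contigs, possibly with unresolved terminal repeats. Other sequenced samples should give about one or two reads each, sometimes zero, and no assembly.

With primers matched to the assembly and 100 ng of template, liver supplies roughly two million copies and should give strong hexon and polymerase bands in both duplicates. The other extracts, including blood, supply about 200 copies, so 30 cycles should give faint or sometimes invisible bands. No-template controls should be blank.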